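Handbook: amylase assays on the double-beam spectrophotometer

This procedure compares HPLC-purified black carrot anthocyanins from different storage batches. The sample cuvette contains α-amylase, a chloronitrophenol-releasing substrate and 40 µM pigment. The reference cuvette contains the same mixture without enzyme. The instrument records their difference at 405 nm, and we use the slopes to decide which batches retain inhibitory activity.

1. Treat slopes matching the uninhibited control as inconclusive, and steeper ones as a warning. These pigments can exaggerate apparent product release and hide inhibition. Co-purified compounds may enhance the product's absorbance, which a product-free reference cuvette would miss, although this explanation is unproven.
2. Retest those batches by single-injection calorimetry, because heat measurement bypasses the optics. Equilibrate 1 mM substrate (S0) at 37 °C, with and without 100 µM pigment.
3. Inject enzyme to about 5 nM and follow baseline-corrected power P back to baseline, because the calculation requires a finished reaction.
4. Integrate for cumulative heat Q and total heat Qtot. Confirm that totals resemble the control's, since a shortfall may mean incomplete conversion.
5. Plot S0 × P/Qtot against S0 × (1 − Q/Qtot) to compare rates at equal remaining substrate. Inhibitors lower this curve.
6. Repeat at 40 µM alongside a commercial inhibitor, because labs report mixed results and dose alone could explain a difference. If inhibition there appears only as reduced heat flow, rank batches by calorimetry.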